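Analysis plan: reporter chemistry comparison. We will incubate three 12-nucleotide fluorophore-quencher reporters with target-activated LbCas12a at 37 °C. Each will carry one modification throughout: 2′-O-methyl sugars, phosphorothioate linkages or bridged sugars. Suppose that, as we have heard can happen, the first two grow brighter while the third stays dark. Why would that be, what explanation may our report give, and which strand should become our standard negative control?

Expected behavior. The two reporters would brighten because they are being cut. In vitro, activated LbCas12a trans-cleaves short strands even when they are entirely 2′-O-methyl or phosphorothioate. The bridged chemistry, locked nucleic acid (LNA), protects completely when it occupies every position, with no detectable cleavage for hours by fluorescence or overnight by gel. Partial LNA can slow cutting or shift where it occurs.

Interpretation. Why LNA does better is unsettled, and this comparison cannot decide it. One proposal for the shifted cuts is that the enzyme trims from the 3′ end until an LNA stops it, but cutting without direction, with protection near each LNA, fits too. We will report survival without asserting a mechanism. Because laboratories differ in their results with these chemistries, we will verify the ranking for our own strands.

Procedure.

1. Confirm that the LNA order specifies all 12 positions, leaving none as DNA.
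2. Add a matching plain DNA reporter, and run all four with and without target for longer than our routine assay.
3. Compare each trace with its own no-target baseline. Score a strand as protected only if it stays there while plain DNA rises. A slow, target-dependent rise counts as cleavage. If plain DNA stays flat, repeat the run.
4. Set up a gel time course at 37 °C with 50 nM LbCas12a, 50 nM crRNA, 20 nM target and 500 nM reporter.
5. Stop aliquots at 65 °C for 10 minutes and resolve them on 20% polyacrylamide with 8 M urea. Require a persistent full-length band without shorter products.

Decision. The all-LNA strand will become our standard non-cleavable control on passing both readouts. We will reserve the other two chemistries for uses that tolerate some cutting.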